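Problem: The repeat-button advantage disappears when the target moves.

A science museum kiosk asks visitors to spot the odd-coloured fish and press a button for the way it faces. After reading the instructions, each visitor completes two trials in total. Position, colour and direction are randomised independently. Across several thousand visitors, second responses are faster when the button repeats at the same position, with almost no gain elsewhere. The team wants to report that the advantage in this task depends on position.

Each visitor contributes just two trials, so the analysed response has exactly one predecessor. In long sessions, looking only one trial back can exaggerate position specificity, because responses from two or more trials earlier may produce a benefit at other positions. These visitors have no such earlier trials, and the ordinary comparison covers their entire task history.

Proceed with the standard analysis:

1. Keep visitors who answered both trials correctly, and apply your usual reaction time limits.
2. Regress second-trial reaction time on button repetition, position repetition, their interaction and colour repetition. Ordinary regression suffices because each person supplies one observation.
3. Report the switch-minus-repeat difference at the same and at different positions, with confidence intervals. The interaction tests whether the advantage depends on position.

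If the interaction is clear, the team's reading stands. If the different-position interval also excludes a meaningful gain, describe the advantage as position-specific in this two-trial task. Nothing in the kiosk or the analysis needs fixing on account of this result.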